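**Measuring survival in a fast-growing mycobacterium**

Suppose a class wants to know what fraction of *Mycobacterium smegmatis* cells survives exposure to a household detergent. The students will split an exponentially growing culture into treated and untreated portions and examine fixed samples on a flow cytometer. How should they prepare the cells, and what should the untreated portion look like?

Stain with calcein violet-AM and Sytox green, then pellet and fix. Young *M. tuberculosis* H37Rv handled this way reads about 90–95% calcein-only, so excusing a low value as an effect of mycobacterial wax sets expectations too low. For *M. smegmatis*, that figure is a provisional target.

Use unstained cells for the calcein threshold, stained young cells for the live gate and stained heat-killed cells for the dead gate. Young cells, killed cells and an equal mixture should read about 90%, almost none and half live. Correct gates, culture age, stale dye or clumping if they miss, and begin the detergent comparison once they match.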